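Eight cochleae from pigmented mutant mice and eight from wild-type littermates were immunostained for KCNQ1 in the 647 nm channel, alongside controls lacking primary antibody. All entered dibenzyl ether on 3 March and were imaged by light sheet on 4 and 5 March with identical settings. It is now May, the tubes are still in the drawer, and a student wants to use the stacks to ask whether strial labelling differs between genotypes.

Start with what contributes to a strial voxel. Its intensity can be written as I = S + B + A(t), where S is specific labelling, B is ordinary background including camera offset, and A(t) is extra fluorescence acquired after t days in dibenzyl ether.

The last term becomes important after one to two weeks. The stria then develops nonspecific signal at 647 and especially 790 nm, which can surpass S however stable the dye is. That is why long imaging queues call for clearing in batches or using ethyl cinnamate.

However, t is counted at acquisition. These stacks were recorded at one or two days, well inside the first week, and later changes in the tubes cannot affect them. We can drop A(t), leaving S = I − B. Ordinary background correction is appropriate, and it proceeds as follows.

1. Inspect the stacks for saturation, shadowing and torn tissue, applying the same exclusion rules to both genotypes.
2. With genotype concealed, outline the stria in matched cochlear turns. Follow the anatomy, since a brightness threshold would leave out weakly labelled tissue.
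3. Measure the mean intensity within each outline to obtain I.
4. Measure the same regions in the controls lacking primary antibody, and average them for each turn to estimate B.
5. Calculate I − B for each turn, then average in the same way for every cochlea. If a mouse contributed both ears, combine them, because the animal is the independent unit.
6. Report the difference between genotype means with a confidence interval, for example from Welch's method, and show each animal's value.

The result can be read as a difference in KCNQ1 immunolabelling, subject to the usual requirements of antibody specificity and even penetration. The student needs neither fresh samples nor a storage correction to analyse the March images.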